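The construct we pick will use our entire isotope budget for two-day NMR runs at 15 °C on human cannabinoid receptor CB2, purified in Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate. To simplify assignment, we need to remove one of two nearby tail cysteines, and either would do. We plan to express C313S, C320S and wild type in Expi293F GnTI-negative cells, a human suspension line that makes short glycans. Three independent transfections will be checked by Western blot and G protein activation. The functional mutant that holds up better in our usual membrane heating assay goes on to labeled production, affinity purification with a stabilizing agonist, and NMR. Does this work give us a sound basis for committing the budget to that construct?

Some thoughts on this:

The selection measures receptor survival in heated membranes, whereas the budget depends on recovering concentrated receptor that stays folded in detergent for two days. These properties overlap, but only partly. Cysteine to serine is a small change, yet cysteines just beyond helix 8 can carry palmitate, and the two positions need not be modified equally. A bilayer supports that region and could hide the loss of an anchor that matters after extraction. The mutants could therefore tie in membranes, or rank one way there and the other way in Façade-TEG.

The agonist, cholesteryl hemisuccinate and low temperature all favor stability, so both mutants may well survive. However, purification and NMR magnify small differences. Retaining 90% as much receptor at each of four steps leaves about two thirds of the yield, which requires more than twice the acquisition time for the same signal-to-noise ratio. A further loss of 1% per hour removes nearly 40% over two days, and aggregation accelerates with concentration. Western blots count misfolded protein too, while G protein activation can look normal with only part of the population active. Three transfections improve precision without revealing these losses.

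The short glycans are unlikely to mislead, because screening and production use the same host and early glycan-dependent folding remains intact. Disulfide formation through the remaining tail cysteine is also a weak reason to prefer either construct, since both retain one of the pair and the wild type has both. The unresolved issue is behavior after removal from the membrane.

The work as described is not yet a sound basis for committing the whole budget. A wrong choice is a credible risk, though not the most likely outcome, and it is cheap to check. First purify both functional mutants without isotopes, using the intended agonist and detergent, and hold them at NMR concentration for 48 hours at 15 °C. Commit to the one that leaves enough monodisperse, active receptor per liter of culture, taking the higher yield if both pass.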